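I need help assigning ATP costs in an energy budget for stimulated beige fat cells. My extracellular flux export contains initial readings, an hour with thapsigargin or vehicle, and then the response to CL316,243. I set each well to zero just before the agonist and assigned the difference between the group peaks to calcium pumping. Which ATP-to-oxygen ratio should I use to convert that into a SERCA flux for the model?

Recalculate the oxygen term before choosing a ratio. If thapsigargin increased resting consumption, your zeroing books that increase as calcium pumping, and the model could acquire a SERCA flux that does not exist.

Plot the raw initial, post-drug and peak rates. Then zero each well on its initial, drug-free readings and calculate:

Sensitive oxygen flux = mean vehicle rise to peak − mean thapsigargin rise to peak.

If this difference vanishes, these data do not support a SERCA term. If it persists without toxicity and is oligomycin-sensitive, convert it using a ratio suited to the fuel being oxidized.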